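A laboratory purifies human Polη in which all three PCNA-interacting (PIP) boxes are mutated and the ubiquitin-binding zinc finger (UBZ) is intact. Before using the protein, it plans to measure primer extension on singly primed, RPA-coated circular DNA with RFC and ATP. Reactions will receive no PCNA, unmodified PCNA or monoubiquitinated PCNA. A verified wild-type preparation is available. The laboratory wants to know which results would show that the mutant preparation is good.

**Question 1. How should the three mutant lanes compare?**

Both clamp lanes should show less extension than the lane without PCNA. Predicting no change overlooks what loading does to the substrate: it appears to obstruct the primer end. The internal boxes, PIP1 and PIP3, normally overcome this, whereas the C-terminal PIP2 cannot do so alone. Predicting partial rescue by ubiquitin also fails, because stimulation through the UBZ needs at least one PIP box. Either prediction would lead the laboratory to reject good protein.

**Question 2. How should the assay be run and scored?**

Begin near 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC and 20 nM PCNA trimer. Supply ATP and dNTPs, use 50 mM NaCl and 10 mM magnesium chloride, and incubate for 10 minutes at 30°C. The signal without PCNA must be strong enough to show a fall, without being saturated. Run wild type with the same reagents.

Separate the products on a denaturing gel and find the fraction of primers extended beyond a fixed length. For each protein, calculate R = fraction with clamp / fraction without PCNA. Wild type should give R above one with PCNA and a higher R with monoubiquitinated PCNA, confirming that loading works.

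**Question 3. When should the preparation be accepted?**

Accept it when its activity without PCNA matches the reference and both R values are below one. If its lanes are equal, check clamp loading and signal saturation. If it is stimulated, suspect a tube mix-up or a contaminating polymerase. Omitting RFC tests whether a decrease depends on loading.

The evidence for this pattern is limited and qualitative, and the mechanism is inferred, so numerical limits must come from replicates of verified preparations. Inhibition may differ at other protein ratios or on linear DNA, where PCNA slides off.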